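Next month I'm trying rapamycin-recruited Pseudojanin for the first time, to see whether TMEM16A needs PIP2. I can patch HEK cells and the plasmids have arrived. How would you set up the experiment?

I'd record whole-cell TMEM16A current before and during 1 µM rapamycin.

- Transfect channel, Lyn11-FRB and Pseudojanin at roughly 1:2:1. Patch modest expressers at 24 hours, choosing by fluorescence and keeping cells with little current.
- Use about 300 nM buffered free calcium and 2 to 4 mM MgATP internally. Saturating calcium can mask PIP2 dependence.
- Step to +80 mV every 10 seconds, establish a stable baseline, then apply rapamycin for two minutes.
- Interleave catalytically dead Pseudojanin to control for rundown and rapamycin itself, and confirm depletion with PH-PLCδ1 or KCNQ2/3.
- Pseudojanin can suppress sensitive currents before recruitment, hiding the response. This varies between channels and setups, so compare baseline pA/pF with the dead control. If reduced, report that and try less plasmid or a voltage-sensitive phosphatase.
- If current falls, use the Sac-only and INPP5E-only versions to separate PI4P from PIP2.

Check your splice variant, as sensitivity differs. Recruitment is effectively irreversible, so change coverslips and rinse the chamber with ethanol after each application.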